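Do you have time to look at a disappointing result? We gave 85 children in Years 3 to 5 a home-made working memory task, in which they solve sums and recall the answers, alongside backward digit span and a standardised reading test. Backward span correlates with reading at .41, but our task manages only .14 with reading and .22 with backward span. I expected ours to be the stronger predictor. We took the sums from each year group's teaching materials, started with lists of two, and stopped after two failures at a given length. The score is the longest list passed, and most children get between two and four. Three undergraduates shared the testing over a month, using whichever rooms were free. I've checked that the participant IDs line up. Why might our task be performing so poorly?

The likeliest problem is that your score is too coarse. With most children getting two, three or four, one lapse moves a child a long way through the ranking, and that unreliability weakens every correlation. The .22 with backward span fits this. If you kept the responses, rescore as the total number of answers recalled in the correct position, counting unadministered lists as zero. Higher correlations would support this explanation, although the stopping rule limits what you can recover.

Next I'd suspect the sums. Giving older children harder material makes spans incomparable across years and may erase the age gains that backward span retains. That matters especially if you used raw reading scores or reading ages. Check whether your span rises across years, then recompute both correlations controlling for age and year group. If the gap narrows, part of backward span's advantage was simply age.

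Tester differences come third, since allowing pauses gives children time to rehearse. Compare scores by tester within year, and ask each undergraduate to demonstrate the procedure on you. Rooms worry me less, assuming backward span was given in the same ones.

For the next run, use one set of easy sums that Year 3 can solve with about 90% accuracy. Give everyone two practice lists, then three lists at each length from two to five, with no stopping rule, and score the proportion of answers recalled in position. Present each sum as soon as the last is answered, ideally by laptop, and record accuracy and solution time. Pilot on about 20 children, looking for a good spread and internal consistency near .8. If you can't spare the development time, use an established counting or listening span task.

Your task may also be less bad than it looks. With 85 children, the 95% interval around .14 runs from roughly -.08 to .34, so a moderate relationship with reading remains possible.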